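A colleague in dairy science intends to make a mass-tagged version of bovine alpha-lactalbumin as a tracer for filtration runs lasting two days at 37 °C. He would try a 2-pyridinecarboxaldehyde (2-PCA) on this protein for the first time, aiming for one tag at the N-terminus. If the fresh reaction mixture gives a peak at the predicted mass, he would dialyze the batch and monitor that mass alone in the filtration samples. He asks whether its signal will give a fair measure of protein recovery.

Finding the predicted peak would show that the desired product forms. To serve as a tracer, it must also make up a steady share of the added protein throughout the run, and the proposal does not test that.

Two things could change that share. One is additional tagging. On the lysine-free cytochrome CjX183-D, 2-PCAs leave between about a quarter and two-thirds of molecules with two tags after dialysis, whereas RNase A and myoglobin lose their extras. The other is detachment: RNase A loses upwards of half its 2-PCA tag during two days at 37 °C. Neither figure can be assumed for alpha-lactalbumin. If similar things happen, though, doubly tagged molecules would go unseen, and shedding of single tags would look like protein lost to the filter.

He should revise the plan as follows.

1. Set up a pilot with 50 µM protein and a 100-fold molar excess of 2-PCA, at pH 7.5 for 23 hours at 37 °C.
2. Collect an intact mass spectrum wide enough to cover untagged, singly tagged and multiply tagged protein. Treat peaks 18 Da above the dehydrated products as tagged too.
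3. Dialyze at 4 °C for 24 hours and collect a second spectrum. Some tag loss is the price of learning whether extras persist, so selectivity should be judged only here.
4. Dialyze in the filtration buffer for two days at 37 °C and collect a third. This comparison matters most for recovery, because it reveals signal loss unrelated to filtration.

Persistent extras, low yield or poor retention call for a screen under identical conditions, covering other 2-PCAs, a triazolecarbaldehyde, an oxazoline and 2-ethynylbenzaldehyde. Each needs the full count because each can overlabel, and the last two react with lysines, which this protein has. If ethynylbenzaldehyde adds too many tags, he should use 10 equivalents, accept lower conversion and recount.

He should make the batch with a reagent that leaves no extras after cold dialysis and keeps its single tag through both warm days.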